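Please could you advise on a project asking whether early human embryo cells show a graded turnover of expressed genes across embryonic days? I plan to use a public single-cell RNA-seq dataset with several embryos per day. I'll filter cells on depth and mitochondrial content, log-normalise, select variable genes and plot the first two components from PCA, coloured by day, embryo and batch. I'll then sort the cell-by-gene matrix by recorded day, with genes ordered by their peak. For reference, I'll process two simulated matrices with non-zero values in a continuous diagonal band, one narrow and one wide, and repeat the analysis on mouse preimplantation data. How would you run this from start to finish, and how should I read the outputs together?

If I wrongly concluded that turnover was graded while the simulations and mouse data looked fine, where would the error have entered? I might blame PCA for making a horseshoe. But PCA is a linear projection and does not bend arbitrary data into an arch. Successive, overlapping expression programmes produce one because distant stages share little and their distances level off. A depth gradient or a few clusters could mimic it, but would also have to reproduce day order across embryos and batches. That is unlikely unless batch coincides with day, which I would check first.

The step those references cannot test is ordering genes by their peak, which draws a diagonal even in noise. Developmental changes should far exceed that noise here, but the band could look tidier than it deserves. I would derive the gene order from half the embryos and display it in the rest, with shuffled embryo-day labels as a comparison.

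In practice, I would tabulate embryos by day and batch, then filter cells, checking that depth and mitochondrial thresholds do not selectively remove a stage. I would log-normalise, select variable genes without using day, and run PCA with your three colourings plus depth. Then I would draw the sorted matrix and process the simulations and mouse data the same way. The narrow band should curl more strongly, while the wide band should give a gentler arch.

I expect a broadly day-ordered curve, with a larger step around genome activation and branching at the blastocyst stage. I would read that curve, together with overlapping expression windows that persist in held-out embryos, as support for graded turnover, with mouse agreement supporting generality despite different timing. Separate blocks with little overlap would favour stepwise change, although daily sampling can itself leave gaps. The bend needs no correction, and PC2 need not represent a second biological process.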